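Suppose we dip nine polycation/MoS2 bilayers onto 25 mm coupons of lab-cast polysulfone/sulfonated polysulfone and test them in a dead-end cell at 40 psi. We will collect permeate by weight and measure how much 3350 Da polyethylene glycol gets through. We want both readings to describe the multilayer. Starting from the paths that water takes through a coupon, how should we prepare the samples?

The customary route takes coupons straight from rinse to cell and assumes full coverage. Yet on this support a never-dried MoS2 multilayer can partly peel off in water.

Let a fraction f of the area be exposed. With coated permeability Pc and support permeability Ps, parallel flow gives approximately

P = (1 − f)Pc + fPs.

Rejection is weighted by flow, so

R = [(1 − f)PcRc + fPsRs]/P,

where Rc and Rs are the two regions' rejections. Since bare support is more open, peeling raises P and lowers R. High flux therefore cannot establish a good coating, and we need rejection too.

Both readings describe the multilayer only when f is near zero. Brief drying largely prevents visible peeling, although it lowers Pc. It also lowers Ps, so the bare reference must be dried identically. The permeability penalty is about 20% with poly(diallyldimethylammonium chloride)-functionalized reduced graphene oxide and about 40% with the free polycation.

We therefore assemble with the functionalized graphene oxide and dry at 60 °C for 10 minutes before immersion, stopping short of dehydrating the support.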